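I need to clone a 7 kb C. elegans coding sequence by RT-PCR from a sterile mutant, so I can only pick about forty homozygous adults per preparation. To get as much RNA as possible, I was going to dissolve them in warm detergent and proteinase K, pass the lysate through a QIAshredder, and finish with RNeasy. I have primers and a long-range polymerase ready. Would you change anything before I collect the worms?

Yes, replace the digestion and shredder with immediate bead milling. Your product requires unbroken 7 kb templates, and that warm incubation can fragment RNA even though the final concentration looks healthy. Do not keep it as a pretreatment, since milling alone releases about as much RNA. Put intact worms into 350 µL RLT with 1% beta-mercaptoethanol and a 5 mm steel bead, mill for two 2-minute rounds at 20–30 Hz, clear by centrifugation, and continue with RNeasy. These settings are provisional, so first confirm sharp ribosomal peaks using pools of spare siblings.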